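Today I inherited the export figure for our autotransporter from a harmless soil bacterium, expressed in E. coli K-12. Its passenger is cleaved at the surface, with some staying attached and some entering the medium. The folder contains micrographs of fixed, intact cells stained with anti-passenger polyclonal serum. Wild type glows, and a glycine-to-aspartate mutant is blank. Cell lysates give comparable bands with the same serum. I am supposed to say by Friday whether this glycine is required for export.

I can't answer from these images. The blot proves that the serum recognizes denatured mutant, but an altered fold could bury its surface epitopes on an exported, functional passenger. There is little evidence on how commonly that happens. I need readouts that don't use those epitopes.

Shedding gives me an easy one. I'll filter the medium, precipitate it and blot with our serum, checking a cytoplasmic marker for lysis. Correctly cleaved passenger without lysis would support export.

For a second, I'll try proteinase K at 20 µg/mL on unfixed cells, 10^9 per mL, at 37°C. My endpoint is loss of wild-type passenger with a protease-sensitive periplasmic control preserved. Then I'll quench and blot beside untreated aliquots.

If both show exposure, I'll write "exported" despite the blank image. Before writing "defective", I'd need no release, protection that disappears on permeabilization, and no surface staining of an added tag that works in wild type. Contradictions stay unresolved. For now, my caption reads "not detected by this serum".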